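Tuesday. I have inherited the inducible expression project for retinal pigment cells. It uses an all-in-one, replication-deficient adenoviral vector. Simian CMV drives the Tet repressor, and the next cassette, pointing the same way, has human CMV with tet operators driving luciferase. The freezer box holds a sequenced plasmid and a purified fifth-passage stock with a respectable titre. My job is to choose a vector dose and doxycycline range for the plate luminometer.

I need repressor in every transduced cell, and its gene sits between two CMV relatives. Their roughly 61% identity does not reassure me, since this pair can recombine and all but remove an intervening gene in three passages. I would be left with a hybrid promoter driving luciferase. That vector would grow and glow, so titre, light and plasmid sequence settle nothing.

I will map that product, then digest fifth-passage DNA beside the plasmid with enzymes that free the repressor gene. I am looking for new bands and a repressor band that has faded relative to the backbone. Then I will measure repressor/backbone by qPCR and divide by the same ratio in plasmid. At most, that fraction is intact.

If the loss is substantial, I will move the repressor to human EF1α and make sure the polyadenylation signals differ. Mixing two vectors would leave some cells unrepressed, so that option is out. There is too little evidence to predict how my particular inserts behave, so the rebuild gets the same checks.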